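A digit flashes on a screen, and a masking pattern follows. Observers sort such digits by shape or by meaning, but the mask hides some better than others. The rule that groups the hidden ones together scores higher, probably because seeing nothing hints at the answer, and this resembles better processing.

Enzyme assays offer a similar trap. Pectins bought to test an enzyme's preference for methylation also differ in length, and shorter chains tend to be cleaved faster, although causation is unproven. In each case, an incidental trait can lift the score while the trait under study takes the credit.

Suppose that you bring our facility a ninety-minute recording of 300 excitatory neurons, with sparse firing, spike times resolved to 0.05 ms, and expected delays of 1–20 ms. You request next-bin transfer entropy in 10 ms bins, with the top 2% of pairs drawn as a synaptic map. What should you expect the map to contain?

Transfer entropy rewards predictability of any kind, so it too has an unintended contributor. Your pairs correspond to the sorting rules or pectins, excitation to processing or methylation preference, and anticorrelation to uneven masking or short chains. A pair can score highly because one cell's spike predicts that the other will stay silent. In model networks, these pairs can be numerous and are mostly unconnected, so your map may well mix real synapses with false ones.

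Visibility and chain length call for matching, but here you can identify the unwanted cases and remove them. Ask us to divide the top scores by correlation sign and map only positive pairs. This can multiply recovery at fixed precision several times, though the evidence comes from one simulated design, and it helps little if negatives are rare.

With your spread of delays, a fixed lag could also make true synapses look negative. Request a lag scan in roughly 1 ms bins first, with signs taken at each cross-correlation peak, and allow time for us to check this untested combination on simulated data resembling yours.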